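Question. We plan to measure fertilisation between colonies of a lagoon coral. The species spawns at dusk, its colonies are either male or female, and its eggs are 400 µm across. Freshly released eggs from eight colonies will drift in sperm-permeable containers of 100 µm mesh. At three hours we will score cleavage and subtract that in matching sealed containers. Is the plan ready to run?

Model answer. Losing eggs is the obvious worry, but they are four times wider than the mesh openings.

More importantly, every embryo above the blank is credited to one source. Such totals run high whenever a second process contributes and the blank fails to reproduce it. In hermaphroditic corals, that process can be selfing, which may explain all of a low fertilisation rate even when sealed controls show none.

Selfing, however, requires the egg donor to make sperm. These donors are female, so any sperm that fertilises their eggs comes from another colony, and larval genotypes aren't needed to establish that. Run the plan as written, and report the corrected percentage as fertilisation between colonies.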